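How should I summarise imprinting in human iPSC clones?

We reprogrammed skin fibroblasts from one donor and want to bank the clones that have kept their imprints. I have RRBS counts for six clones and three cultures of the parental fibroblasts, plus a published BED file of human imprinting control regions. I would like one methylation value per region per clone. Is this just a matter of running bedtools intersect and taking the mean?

Best answer: Look around each interval first. Published coordinates can split or truncate the real differentially methylated region, and RRBS reads come in patches. If a patch sits between two entries, intersecting can discard nearly everything at a well-sequenced locus.

Compare clones with fibroblasts genome-wide, using CpGs with at least 20 reads in every sample. Plot all of these, significant or not, across each region, its gaps and 1–2 kb on either side. You want runs near 50% in the fibroblasts that collapse in affected clones. Merge entries bridged by such a run. Where a run continues past an edge in replicate samples, move that edge to its last CpG. Don't pad everything, because nonimprinted neighbours dilute the score.

Then freeze the coordinates and average 100 × methylated/total reads over all qualifying CpGs. Report scores and CpG counts for both BED files, and check that the fibroblasts stay near 50%.

Most entries will probably stand. Support for this comes from very few mouse loci, and choosing edges in your own clones can exaggerate loss, so verify decisive changes with allele-specific data.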